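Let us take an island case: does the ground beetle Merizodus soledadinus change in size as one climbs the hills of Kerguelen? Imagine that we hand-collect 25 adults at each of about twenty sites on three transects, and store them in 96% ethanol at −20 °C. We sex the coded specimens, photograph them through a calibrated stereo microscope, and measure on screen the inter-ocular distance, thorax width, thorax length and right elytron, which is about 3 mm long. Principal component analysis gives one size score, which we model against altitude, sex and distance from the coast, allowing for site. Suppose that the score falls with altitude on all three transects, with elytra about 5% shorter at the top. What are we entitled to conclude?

Your elytral difference is about 150 µm, so I would first ask whether handling could produce it. Calibrated measurements should be good to a few tens of micrometres or better, and hardened cuticle changes little in ethanol. Hand collection may favour large beetles, but that bias would have to change substantially with altitude on all three transects. Neither is a likely explanation, and your model already allows for shifts in sex ratio.

The next concern is that altitude and distance from the coast tend to rise together. If they were almost perfectly correlated, you could not separate their effects and the altitude coefficient would be unstable. A clear effect with distance and site in the model would largely answer that. However, this beetle is introduced on Kerguelen, so higher populations may also be younger. That could affect the explanation without removing the pattern, although sorting of good dispersers at a spreading front would more naturally favour larger animals there.

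Provided all four measurements load positively on your first component, you are entitled to conclude that adults are smaller at higher altitude on these hills, with elytra about 5% shorter at the top, and that the trend repeats across transects. Adult dimensions are fixed at emergence, so a shorter growing season or poorer larval food supply is a plausible cause. You cannot yet attribute the cline to temperature itself or call it genetic adaptation. Rearing offspring from high and low sites under common conditions would distinguish inherited differences from developmental plasticity.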